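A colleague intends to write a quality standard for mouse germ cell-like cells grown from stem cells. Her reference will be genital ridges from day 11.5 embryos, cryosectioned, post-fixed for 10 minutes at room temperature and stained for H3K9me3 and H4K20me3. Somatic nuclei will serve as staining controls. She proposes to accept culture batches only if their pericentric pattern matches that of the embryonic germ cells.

This reference could make her reject good batches. Her preparation makes embryonic germ cells appear to lose both marks, which are really only reduced, and normal somatic staining will not expose the error. She should post-fix neighbouring sections for 30 minutes at 37 °C to preserve the signal, imaging both conditions identically. She should also measure nuclear spreads, since extra fixation misses some targets. The effect is not established in cultured cells, so she should compare preparations there too. Base the standard on the measured, reduced levels, and do not require absence.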